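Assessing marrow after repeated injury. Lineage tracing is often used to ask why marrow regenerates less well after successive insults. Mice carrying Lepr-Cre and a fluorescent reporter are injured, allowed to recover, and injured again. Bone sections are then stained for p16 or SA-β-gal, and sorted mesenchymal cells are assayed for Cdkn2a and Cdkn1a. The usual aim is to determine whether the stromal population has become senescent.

A lineage reporter records ancestry, so present identity must be established separately. Successive injuries divert labeled stroma into adipocytes, whose slender rims resemble stromal cells and which can bear most of both markers. Pooled counts then mistake a change of fate for stromal senescence. Transcript assays cannot correct the error, because mature adipocytes are largely lost during cell preparation.

Pair each marker with perilipin and LepR staining, and resolve the ownership of nuclei in z-stacks. Divide reporter cells into adipocytes, perilipin-negative LepR-positive stroma, and others. For each type in each animal, measure cell density, its share of all positive cells, and its positivity rate, meaning positive cells divided by all cells of that type. Compare densities and rates with sex-matched controls. Only an increased rate within stroma can support a stromal interpretation.

Until then, describe the finding as increased senescence-associated markers in Lepr-lineage cells, probably adipocytes. This expectation derives from one mouse model and needs checking by the same counts, especially in aged, irradiated or lean marrow.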